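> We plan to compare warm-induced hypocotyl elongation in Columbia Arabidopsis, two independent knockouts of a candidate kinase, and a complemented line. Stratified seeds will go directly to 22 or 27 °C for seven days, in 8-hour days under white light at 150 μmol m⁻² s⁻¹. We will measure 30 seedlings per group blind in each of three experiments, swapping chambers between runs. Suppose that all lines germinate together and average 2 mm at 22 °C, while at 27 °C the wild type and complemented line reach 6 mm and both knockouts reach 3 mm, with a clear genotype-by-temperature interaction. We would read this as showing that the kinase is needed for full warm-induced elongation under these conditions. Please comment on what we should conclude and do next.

Your wild type gains 4 mm with warmth and the knockouts gain 1 mm, so let's see whether anything besides the kinase could produce that gap. Because the seeds go straight into their treatments, temperature acts on germination as well as growth, and a mutant that emerged late in the warmth would have less time to elongate. But all lines germinate together, which removes that explanation.

A warm chamber could differ in light or humidity. Swapping chambers deals with quirks of the equipment, and the genotypes share whatever drying comes with the higher temperature. An unrelated mutation is very unlikely to explain two independent knockouts and a rescue. Nor does the interaction depend on the measurement scale, since the response is threefold against one and a half fold.

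There is one more difference between the temperatures, which is that seedlings at 27 °C are being asked to grow much longer. A mutant unable to exceed about 3 mm under any stimulus would look normal at 22 °C and give exactly your result. Equal lengths in the cool therefore do not establish that its growth machinery is intact. Does that undermine your wording, though? Even in that case, the kinase would be needed for full warm-induced elongation under these conditions. The possibility would matter only if you claimed a specific role in sensing or signalling temperature, and you have not.

I would therefore draw your conclusion as stated, with high confidence and no further control required. The word “full” is appropriate because the knockouts still respond a little. Report the interaction with its uncertainty and show the three experiments separately.

For the next stage, I would ask whether these mutants can elongate when something other than warmth drives them. Darkness normally produces Arabidopsis hypocotyls well beyond 6 mm, so normal length there would exclude a simple growth ceiling, while short mutants would point towards a broader role in elongation. Write up the present finding, and grow the same four lines in the dark at 22 °C.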